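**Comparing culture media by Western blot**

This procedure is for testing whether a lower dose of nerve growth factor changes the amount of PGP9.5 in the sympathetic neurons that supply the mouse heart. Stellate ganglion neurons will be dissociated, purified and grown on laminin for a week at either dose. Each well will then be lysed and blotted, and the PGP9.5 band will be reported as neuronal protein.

1. Consider which cells will enter the lysate. A PGP9.5 band misleads when nerves are a small part of a bulk sample, as in mouse myocardium, where cardiomyocytes make most of the protein. These wells hold purified neurons, so the usual reading is correct and a myocyte co-stain is unnecessary.
2. Rinse the wells gently with cold PBS. Protein left over from the medium would distort the protein assay.
3. Lyse on ice with protease inhibitors, handling both doses together. This limits degradation and keeps the samples comparable.
4. Load equal amounts of protein within the linear range of detection. PGP9.5 is abundant in neurons, and a saturated band would conceal a difference.
5. Divide each band by its lane's total protein stain. This corrects for uneven loading and transfer.
6. Repeat with independent preparations, because wells from one dissection are not biological replicates.
7. Compare the two doses and report the result as neuronal PGP9.5 abundance, as planned.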